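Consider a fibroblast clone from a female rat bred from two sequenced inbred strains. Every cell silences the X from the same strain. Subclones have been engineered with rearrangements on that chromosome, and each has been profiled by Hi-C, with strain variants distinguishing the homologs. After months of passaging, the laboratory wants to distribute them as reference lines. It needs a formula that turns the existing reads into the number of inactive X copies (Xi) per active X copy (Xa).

Begin with how a read arises. Hi-C records a fragment when it is ligated to a partner and recovered. Each homolog's count is therefore approximately

N = depth × n × m × (u + t),

where n is copy number, m is the efficiency of mapping and allele assignment, and u and t are the per-copy yields of ends in intrachromosomal (cis) and interchromosomal (trans) pairs.

Taking Xi over Xa cancels depth. Dividing by the corresponding autosomal strain ratio removes the general bias in m, leaving

R(all) = copy ratio × B, where B = (uᵢ + tᵢ)/(uₐ + tₐ).

Treating all reads as coverage assumes B = 1. However, the Xi can yield more cis ends per copy, plausibly because of its folding, enough to mimic an extra Xi in roughly a fifth of cells. Autosomes do not share this effect and cannot remove it.

Dividing by a balanced parental line leaves the factor B(subclone)/B(parent). Rearrangement can raise B, so this need not equal 1 either.

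The remedy is to eliminate u by discarding cis pairs:

R(trans) = copy ratio × tᵢ/tₐ.

When trans yields are similar, this is the copy ratio. For each library:

1. Retain deduplicated trans pairs with both mapping qualities at least 30, excluding Xi–Xa pairs.
2. Assign each end by its own variants, giving counts I and A for the Xi and Xa strains on every chromosome.
3. Remove autosomes with outlying I/A, which may be aneuploid.
4. Evaluate [I(X)/A(X)] / [ΣI/ΣA] over the remaining autosomes.
5. Compare its distance from 1 with the spread of identically normalized autosomes.

Equal trans yield is an assumption with limited support from mouse DNase Hi-C, and compaction or nuclear position could disturb it. Test it in rat against genomic DNA, and use chromosome spreads to distinguish 1:1 from 2:2.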